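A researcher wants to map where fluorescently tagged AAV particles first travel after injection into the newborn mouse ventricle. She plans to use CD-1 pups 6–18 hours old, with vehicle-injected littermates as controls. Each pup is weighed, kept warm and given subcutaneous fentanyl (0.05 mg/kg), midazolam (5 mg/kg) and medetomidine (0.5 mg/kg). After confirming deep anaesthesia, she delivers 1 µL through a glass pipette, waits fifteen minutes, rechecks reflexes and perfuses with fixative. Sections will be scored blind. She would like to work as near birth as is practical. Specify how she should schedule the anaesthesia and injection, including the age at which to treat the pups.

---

The pups are less than a day old, so I first wonder what these drugs do besides anaesthetize. Fentanyl and midazolam depress breathing, while medetomidine slows the heart and impairs temperature control, and newborns clear drugs slowly. That would concern me if they had to recover, nurse and be accepted by the dam. Here they are perfused fifteen minutes after injection, so prolonged sedation and later developmental effects are irrelevant. Warming is already provided, and newborn mice tolerate brief hypoxia comparatively well.

Could the mixture give inadequate anaesthesia at this age? Onset and depth may vary, but she confirms depth before injecting and again before perfusion, so the procedure does not depend on an assumed response.

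Next I consider the map itself. Medetomidine can influence cerebrospinal fluid movement, and 1 µL is an appreciable volume for a newborn ventricle. However, that is a customary volume, and any anaesthetic, including cooling, affects circulation and fluid transport. These conditions define what she is measuring without giving me a reason to use older pups. The fluorescent tag reports the particles directly, so no time is needed for expression, and vehicle littermates will reveal background fluorescence.

I find no convincing reason to delay, and I am fairly confident she can go ahead as planned at 6 to 18 hours after birth, on postnatal day zero. She should take pups one at a time or in a staggered sequence, alternating virus and vehicle, then weigh, dose and keep each warm. I would allow roughly ten to fifteen minutes for induction, with loss of the pinch response deciding when to proceed. She can then inject the 1 µL slowly, time fifteen minutes from the end of delivery, recheck reflexes and perfuse once the pup is confirmed unresponsive, with no reversal agents needed.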